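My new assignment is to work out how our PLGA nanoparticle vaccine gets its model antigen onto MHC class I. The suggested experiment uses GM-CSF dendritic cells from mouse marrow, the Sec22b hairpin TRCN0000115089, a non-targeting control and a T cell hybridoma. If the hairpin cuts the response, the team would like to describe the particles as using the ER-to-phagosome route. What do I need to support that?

I should expect this hairpin to affect more than the route we care about. In these cells it leaves hardly any peripheral signal for IRAP or syntaxin 6, which label storage endosomes, and normal TAP and LAMP stains would falsely reassure me. IRAP-null cells mature their phagosomes faster and cross-present less despite normal ER delivery, so a weaker hybridoma response would be ambiguous.

I will stain both groups for Sec22b alongside each marker, lock the confocal settings below saturation, and plot IRAP and syntaxin 6 against the Sec22b left in every cell. Pronounced loss in depleted cells will flag the problem, and intact signal will make it unlikely.

Is that sure to sort things out? I can rely on it to show whether the markers fall in my cultures. It will not tell me how much of the defect, if any, comes from IRAP loss. Rescue with hairpin-resistant Sec22b is worth trying as a test of specificity, but even success would leave the route unidentified.

I will tell the team whether the knockdown reduces presentation, and hold back the ER label until we have separate evidence.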